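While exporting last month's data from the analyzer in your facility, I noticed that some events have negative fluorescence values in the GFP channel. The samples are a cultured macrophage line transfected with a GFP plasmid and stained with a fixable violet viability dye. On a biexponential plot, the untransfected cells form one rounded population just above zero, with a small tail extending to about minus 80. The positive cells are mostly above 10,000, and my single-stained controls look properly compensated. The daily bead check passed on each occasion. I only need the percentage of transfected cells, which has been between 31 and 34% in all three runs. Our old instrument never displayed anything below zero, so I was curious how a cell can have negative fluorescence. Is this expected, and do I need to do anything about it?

Yes, it's expected, and you don't need to change anything. No cell emits negative light. The instrument subtracts an estimated background from each measurement, and compensation subtracts estimated spillover. Because measurements contain random noise, a cell with almost no fluorescence sometimes ends up slightly below zero. Your old instrument most likely used a log scale, which piled those events against the axis.

A tail to minus 80 is trivial beside positives above 10,000. Keep the biexponential display, gate on live single cells, and set the GFP threshold using your untransfected control. Just make sure your parent gates include the events below zero, since dropping them would inflate the percentage. Your 31 to 34% is fine to report.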